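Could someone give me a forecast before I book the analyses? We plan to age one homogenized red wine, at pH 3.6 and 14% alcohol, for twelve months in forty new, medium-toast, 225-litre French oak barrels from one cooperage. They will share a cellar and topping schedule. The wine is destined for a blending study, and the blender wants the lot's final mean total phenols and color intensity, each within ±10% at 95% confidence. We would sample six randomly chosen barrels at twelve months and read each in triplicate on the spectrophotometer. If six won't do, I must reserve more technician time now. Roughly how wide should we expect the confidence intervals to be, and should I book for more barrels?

With six barrels, the 95% interval extends about 1.05 times the observed standard deviation on either side of the mean. Sampling six out of only forty trims that to about 0.97. You therefore meet the target unless barrels differ by a standard deviation of roughly 10%. Triplicates reduce reading noise, but your sample size remains six.

What could spread them that far? A total phenols reading responds to ultraviolet absorbers or reducing substances, depending on the method, so oak compounds contribute alongside grape phenolics. Oak extraction can vary considerably between barrels, but it is a small addition to a large, identical starting pool. Sulfite can contribute to a Folin reading, though only modestly against the background of a red wine. I would expect a spread of about 2 to 5%.

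Color intensity is light lost at a few visible wavelengths. Besides pigment content, it responds to pH, bleaching by sulfur dioxide and scattering by haze. One wine should keep nearly the same pH throughout. Differences in oxygen entry will shift free sulfur dioxide and pigment development, but a shared cooperage, cellar and topping schedule should hold the spread to perhaps 3 to 7%. Haze from disturbed lees is the easiest way to inflate that, and it is avoidable.

A leaking bung or spoiled barrel could produce an outlier, but nothing here makes that likely enough to justify extra sampling. Six barrels also estimate the spread imperfectly, yet a true spread of 5% would only rarely give an interval wider than ±8%.

I would book for six barrels, expecting intervals near ±4% for total phenols and ±5% for color intensity. Draw every sample from the same depth before topping, and centrifuge them all alike before reading. These widths are forecasts, but I am very confident that phenols will meet the blender's limit and fairly confident that color will too.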